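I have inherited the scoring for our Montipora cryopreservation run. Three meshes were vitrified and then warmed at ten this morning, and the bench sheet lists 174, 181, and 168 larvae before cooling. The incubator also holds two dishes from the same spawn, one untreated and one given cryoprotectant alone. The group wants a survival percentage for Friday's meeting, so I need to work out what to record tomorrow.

I trust the starting numbers, but does one swimmer mean one survivor? Vitrified larvae can apparently split into pieces that pass for small, healthy larvae. Deaths could hide the extras, so even a believable total would not reassure me. The evidence for splitting is slim, which means I need sizes from our own dishes.

At ten tomorrow I will film each dish and tally only normally shaped bodies swimming forward. Then I will photograph about 100 randomly chosen swimmers and a similar number from each control, using shallow wells, a flat meniscus, and a stage micrometer. Judging by eye would fail, since losing two thirds of the volume takes only about 30% off the length.

Fitted ellipses will give me V = (4/3)πb²c, where b and c are the long and short half-axes. I will compare histograms and medians, with the cryoprotectant dish showing any shrinkage from the solution itself.

Friday's slide gets 100 × swimmers/loaded and the treated-to-untreated median volume ratio. If our swimmers are clearly smaller, I will present the percentage as swimmer yield, a ceiling on whole-larva survival.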